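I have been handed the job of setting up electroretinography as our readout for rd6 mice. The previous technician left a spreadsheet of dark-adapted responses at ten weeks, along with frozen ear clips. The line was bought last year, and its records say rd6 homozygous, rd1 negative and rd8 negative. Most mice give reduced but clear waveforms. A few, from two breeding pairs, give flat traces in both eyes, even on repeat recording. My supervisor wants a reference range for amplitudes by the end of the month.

I could average everything, but rd6 alone should still give a response at this age. Repeatedly flat traces clustered in families make me suspect a second recessive allele.

Does "rd1 negative" clear *Pde6b*? No, it only covers exon 7. The rd10 allele sits in exon 13 and can be present in bought rd6 stock. Homozygotes lose their outer nuclear layer by six weeks, which would explain the silence at ten. That rests on a single colony, so I need my own genotypes.

I will amplify exon 13 from the clips and all breeders, then Sanger sequence c.1678C>T. On the coding strand, I expect T alone in the flat mice and overlapping C and T in their parents. If I find otherwise, I will request 30-fold genomes of affected and unaffected relatives.

My reference range and future breeders will come only from rd6 homozygotes clear of rd1, rd8 and rd10. I will save DNA, test new arrivals, and borrow the OCT at four and six weeks, since detachment or severe thinning could reveal whatever my assays overlook.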